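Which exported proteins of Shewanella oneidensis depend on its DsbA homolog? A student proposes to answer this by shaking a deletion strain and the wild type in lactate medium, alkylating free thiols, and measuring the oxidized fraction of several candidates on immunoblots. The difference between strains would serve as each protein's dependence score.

An oxidized band contains every surviving molecule that acquired a disulfide, by whatever route. Call the oxidized fraction W in the wild type and M in the mutant. The score is D = W − M, so anything that raises M shrinks D, even when the enzyme normally does the work.

For OmpA and some other E. coli substrates, aeration keeps M high, probably through direct oxidation by air. Equal shaking leaves that contribution in place. Restricting oxygen lowers M while W stays high, and D grows.

It follows that a small D in Shewanella could conceal a substrate, and that measuring D at two oxygen supplies will test this. Grow duplicates of each strain in flasks and in completely full 15 mL screw-cap tubes, checking that the latter yield enough cells. Harvest directly into ice-cold trichloroacetic acid, 10% (w/v) final, to preserve the thiol state, and run identical alkylation gel shifts. Calculate D separately for each condition. If it rises in the tubes while W holds up, the student should score the candidates under both conditions.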